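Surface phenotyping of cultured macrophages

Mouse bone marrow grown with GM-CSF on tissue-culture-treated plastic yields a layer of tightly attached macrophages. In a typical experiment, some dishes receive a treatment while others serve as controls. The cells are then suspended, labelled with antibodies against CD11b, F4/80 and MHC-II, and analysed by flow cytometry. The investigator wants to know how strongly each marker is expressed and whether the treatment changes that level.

A hurried experiment can report low CD11b as a property of the cells when the harvest caused it. Incubating with Accutase at 37°C removes part of the CD11b signal, probably through proteolysis, and groups handled alike need not lose equal amounts. Warming does not even spare the scraper, since you can expect about half the cells to stay attached. The essential precaution is to keep digestion brief and at room temperature, then finish mechanically.

For a 10 cm dish, proceed as follows.

1. Wash the layer with PBS lacking calcium and magnesium.
2. Cover it with 4 mL of room-temperature Accutase and time ten minutes on the bench. Stop then, however many cells still adhere.
3. Pipette the freed cells into cold medium containing 10% serum.
4. Scrape the others gently into cold PBS, rinse the dish, and combine all fractions.
5. Spin at 300 × g for ten minutes, wash, and stain, including a viability dye.

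This generally preserves CD11b about as well as an enzyme-free harvest, but the evidence is modest and your antibody needs its own check. Hold parallel dishes in EDTA on ice for 15 minutes and scrape them. Within matched live-cell gates, divide each marker's intensity after Accutase by its intensity after EDTA. A ratio below one by more than replicate variation calls for shorter digestion or an EDTA harvest.

Examine viability and subset proportions too, because even unwarmed Accutase can shift F4/80 staining and subset frequencies. The reference is also imperfect: expect EDTA and scraping to leave roughly 70% of cells alive, possibly with some subsets depleted. Density-gradient debris removal can improve viability if necessary.

Avoid trypsin, which strongly reduces F4/80. Finally, use one dish type throughout and report it. Untreated plastic releases cells more readily, but it raises MHC-II and changes the mixture of subsets.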